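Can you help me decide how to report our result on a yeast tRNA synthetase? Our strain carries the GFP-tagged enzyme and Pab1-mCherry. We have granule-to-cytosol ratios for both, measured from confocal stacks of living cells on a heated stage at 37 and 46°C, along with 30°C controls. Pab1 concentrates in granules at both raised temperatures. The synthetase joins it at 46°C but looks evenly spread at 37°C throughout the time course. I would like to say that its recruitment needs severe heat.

That reading fits your data, and ordinary image analysis is enough to support it. A severe-only pattern is suspect when it comes from native pellets, because proteins can leave mild-heat foci during lysis even while Pab1 stays behind. That is when cells should be crosslinked first. Your ratios come from living cells held at temperature, so there was no extraction in which to lose the enzyme, and you have no need for formaldehyde.

Outline granules in the Pab1 channel using one rule for all conditions. Subtract background, then divide the mean GFP intensity within those outlines by the mean in the surrounding cytosol, leaving out the vacuole and nucleus. A ratio near one means no detectable enrichment. Count GFP foci independently as well, since a protein can form foci that lack Pab1, and use the 30°C cells as the baseline for those counts.

Summarize by independent culture and give confidence intervals. If the numbers match what you see, report that the synthetase was detectably recruited to Pab1 granules at 46°C but not at 37°C over the period imaged.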